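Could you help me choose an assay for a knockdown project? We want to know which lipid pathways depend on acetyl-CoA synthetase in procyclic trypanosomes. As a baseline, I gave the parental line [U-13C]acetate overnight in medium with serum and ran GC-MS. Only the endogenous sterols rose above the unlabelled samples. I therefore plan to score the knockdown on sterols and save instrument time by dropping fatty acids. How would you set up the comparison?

Enrichment data arise when newly incorporated carbon mixes with everything already in a pool, including scavenged lipid and its natural 13C. Your fatty acid pool is probably five to ten times the size of your sterol pool. It could receive just as much acetate and still look unlabelled, so dropping it could cost you a major part of the phenotype. Its size alone tells you nothing about how much acetate it receives.

1. Predict the excess in each class by dividing incorporated tracer carbon by pool carbon. Obtain these independently, for example from a small radiotracer trial and quantitative lipid analysis. If the prediction approaches your control scatter, score the knockdown with 14C, which is practically free of natural background.
2. Incubate about 10^8 cells each of the parental, uninduced and induced cultures for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. Use identical glucose, threonine and leucine concentrations, since the supply of other carbon can redirect acetate.
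3. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for one hour. Resolve fatty acid methyl esters and sterols on thin-layer plates, and measure their radioactivity.
4. Convert each band to nmol by dividing its dpm by the medium's dpm per nmol of total acetate. Normalise to time and cell number, then compare induced with uninduced cells for each class.
5. Keep companion 13C cultures and plot every sterol separately. In control cells, labelled endogenous sterols confirm uptake, and imported cholesterol should remain at background.

Describe your baseline fatty acid enrichment as below detection. Derive only an upper bound from it, and check that against the radioactive measurement.

A fall in counts means less acetate was retained, although synthesis from other precursors may continue. Dilution has not been directly shown to cause the flat signal, so try more sensitive isotopologue analysis if that matters to your paper.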